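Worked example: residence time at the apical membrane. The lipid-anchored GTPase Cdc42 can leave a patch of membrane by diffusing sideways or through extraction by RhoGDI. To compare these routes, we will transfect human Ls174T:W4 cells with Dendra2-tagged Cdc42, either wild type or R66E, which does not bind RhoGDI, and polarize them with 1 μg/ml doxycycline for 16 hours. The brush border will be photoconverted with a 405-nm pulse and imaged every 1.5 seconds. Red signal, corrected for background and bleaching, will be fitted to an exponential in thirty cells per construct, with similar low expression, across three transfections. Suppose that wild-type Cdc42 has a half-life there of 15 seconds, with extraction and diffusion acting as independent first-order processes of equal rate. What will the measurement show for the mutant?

Removing one of two equal exit routes should double the half-life. Wild-type signal decays at ln 2 divided by 15 seconds, or 0.046 per second, so each route contributes 0.023 per second. R66E retains only diffusion.

This prediction could fail if the mutation also changed lipid attachment or GTP loading enough to alter mobility. However, arginine 66 is a surface residue that contacts RhoGDI. It is far from the C-terminal prenylation site and does not bind the nucleotide, so neither property should change substantially.

The mutant's red signal will therefore decay at about 0.023 per second, giving a half-life of about 30 seconds, twice that of wild type.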